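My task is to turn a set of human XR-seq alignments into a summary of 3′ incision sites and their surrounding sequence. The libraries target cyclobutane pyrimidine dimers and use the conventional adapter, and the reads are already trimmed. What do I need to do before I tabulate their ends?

Short reads in such data stop just ahead of a genomic match to the adapter's first three bases much too often for coincidence. Mispriming followed by trimming is the likely explanation. Shortened reads map perfectly well, so trusting alignment scores could hand me a false nuclease preference.

I need the next three reference bases after each 3′ end, read along that alignment's strand. Wherever they equal the 3′ adapter's start, I'll remove the read, regardless of length. That clears much of the problem, though not all. I'll screen my background identically and then tabulate.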